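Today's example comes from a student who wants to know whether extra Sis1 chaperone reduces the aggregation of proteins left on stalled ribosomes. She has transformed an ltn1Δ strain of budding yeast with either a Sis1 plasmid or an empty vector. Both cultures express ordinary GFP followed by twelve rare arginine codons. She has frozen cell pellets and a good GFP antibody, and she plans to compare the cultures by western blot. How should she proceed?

A hasty reading would count every smear as aggregate, and could credit Sis1 with an effect on aggregation when only tailing had changed. Rqc2 adds alanine and threonine residues, called CAT tails, to stalled chains. Those tails promote aggregation, but a tailed chain can still be soluble.

Before we run the gel, does she need a different reporter? She would if Ltn1 were working, because it ubiquitylates lysines on stalled chains and sends them for degradation. Removing the lysines then favours tailing, but lysine-free GFP accumulates poorly and, behind an arginine stall, can leave plain extracts without visible aggregates. In such cells you would use a carrier that tolerates the change, the Protein A ZZ domain, on a ribozyme-cleaved message.

Now look at her strain. LTN1 is deleted, so her stalled chains already escape that degradation with their lysines in place. Her ordinary GFP will do, and she can go ahead.

First, she adds two controls: GFP with a stop codon before the stall, to mark the monomer, and the stalling reporter in cells lacking both LTN1 and RQC2.

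Second, she lyses the cells and clears the extracts at about 1,000 g for five minutes. A spin at 16,000 g would pellet the very material she wants.

Third, she boils the samples in SDS, loads equal amounts of protein, and blots the entire gel, including the stack.

Fourth, she confirms that the empty-vector cells contain aggregates. She should find a tailed smear just above the monomer and a much slower aggregate smear, and both should be absent without RQC2.

Finally, she scores the two smears separately in independent cultures. If extra Sis1 weakens the slow smear while the tailed chains remain, she has evidence that it reduces their aggregation.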